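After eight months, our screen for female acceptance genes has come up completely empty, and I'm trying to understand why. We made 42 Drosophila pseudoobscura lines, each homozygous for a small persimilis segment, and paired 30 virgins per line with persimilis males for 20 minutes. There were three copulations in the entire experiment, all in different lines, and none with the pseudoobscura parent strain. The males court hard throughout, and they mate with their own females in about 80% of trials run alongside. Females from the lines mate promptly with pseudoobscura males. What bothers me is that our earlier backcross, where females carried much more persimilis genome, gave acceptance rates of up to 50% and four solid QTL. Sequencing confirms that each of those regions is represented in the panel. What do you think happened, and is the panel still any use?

My best bet is that acceptance requires persimilis alleles at several loci together. Your backcross measured each QTL alongside many other persimilis alleles, whereas a single segment leaves females below the threshold for mating with a pure persimilis male. Either additive effects on that underlying scale or epistasis could do this. Your controls argue against poor males or generally unreceptive females.

Two other possibilities deserve checking:

- Twenty minutes may be too stringent. Retest the QTL lines and the parent strain with males for 24 to 48 hours, then dissect for sperm. This is the quickest test for weak effects.
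- The segments may miss the causal genes. Compare their breakpoints with the full QTL intervals, especially around the X and second chromosome inversions, where backcross mapping has little resolution. Use larger segments where coverage is partial.

The panel is still useful. Cross the QTL lines to combine segments in pairs, then threes and all four. For an earlier answer, cross each QTL line and the pseudoobscura parent to persimilis and compare their daughters, which tests each segment in a hybrid background where acceptance should be measurable.

You could also offer F1 males, whose intermediate cues might let a single segment's effect show. This is uncertain for female choice, so first check that they court well and are accepted sometimes by pseudoobscura females and more often by persimilis females. Score copulations, since they are sterile. Compare F1 with pseudoobscura males within each line, to separate preference from general receptivity.

Once a combination gives intermediate acceptance, fine map by shortening one segment while holding the others constant. If even all four together fail, return to backcrossing, select accepting females each generation, and sequence to see what is retained.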